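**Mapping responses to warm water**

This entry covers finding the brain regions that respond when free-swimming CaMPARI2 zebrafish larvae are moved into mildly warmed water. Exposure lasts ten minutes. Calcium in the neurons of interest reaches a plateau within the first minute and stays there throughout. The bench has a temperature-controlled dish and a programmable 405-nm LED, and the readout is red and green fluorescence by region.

Subsecond timing matters when activity comes as a brief burst. Convertibility then lags, and pulses starting 500-750 ms after the stimulus tend to beat earlier ones, although labs' results vary and the delay needs piloting. Here calcium stays elevated for minutes, so the indicator has ample time to settle. Use ordinary illumination during the stimulus.

1. Begin illuminating once the plateau is established. There is no passing peak to aim for, so no finely tuned delay is needed.
2. Apply the lab's usual conversion dose at a measured irradiance, finishing before the warm period ends. Red signal depends on dose, so keep it identical for all fish.
3. Transfer control siblings into water at rearing temperature and illuminate them equally. This accounts for handling and responses to the light.
4. Monitor both baths, because the LED can add heat.
5. Register the brains and compare regional red/green ratios with controls. Using a ratio corrects for expression differences.
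6. Inspect the first batch for clear, unsaturated labeling, which confirms that the dose suits your line.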